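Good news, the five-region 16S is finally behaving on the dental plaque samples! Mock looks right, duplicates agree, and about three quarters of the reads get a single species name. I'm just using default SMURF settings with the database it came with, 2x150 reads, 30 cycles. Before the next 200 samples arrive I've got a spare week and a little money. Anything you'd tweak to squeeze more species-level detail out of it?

The one thing I'd change is the database. Three quarters of reads at species level is good going for plaque, and with a sound mock and agreeing duplicates, I'd leave the bench protocol alone.

SMURF's bundled reference is based on an old Greengenes release. The expanded Human Oral Microbiome Database (eHOMD) has better curated oral names and stable identifiers for unnamed taxa, and it's free. I'd spend the week like this:

- Rank the ambiguous groups by abundance. A handful probably account for most of the remaining quarter, and you can decide which matter to your question.

- Build the five regional references from full-length eHOMD sequences, using your primers and current trimmed read length. Check that entries span all five regions, since truncated ones can distort assignments.

- Rerun the mock, the duplicates and 10 to 20 plaque samples with everything else unchanged. Switch if more reads resolve while the mock stays correct, duplicates still agree and the matched fraction holds up. A smaller database can look more decisive simply because it lacks competing relatives, so check a few newly named taxa against NCBI.

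- If important taxa remain ambiguous, run each region alone with the same settings and compare their candidate lists with the joint run's. Combining helps on average, but SMURF fits read counts, so regional PCR bias and sequencing errors can add references and leave a taxon better resolved by one region. A shorter list isn't necessarily right, so check it against the other regions' reads.

Some ambiguity will survive, particularly among mitis group streptococci and some Neisseria, Veillonella and Actinomyces, whose 16S genes are nearly identical. Report those as species groups. Extra depth won't separate them, and longer reads add little if 2x150 already covers most of each amplicon.

If one of those groups is central to the study, put the money into species-specific qPCR or a protein-coding amplicon, such as rpoB or sodA for streptococci. For a broader check, shotgun sequencing six to ten existing extracts at around 10 million read pairs each would show what you're missing.

Otherwise, buy enough extraction kit, polymerase and mock from single lots to cover all 200 samples. Randomise study groups across plates, give each plate a blank, the mock and an aliquot of one pooled plaque extract, and fix the database version before they arrive.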